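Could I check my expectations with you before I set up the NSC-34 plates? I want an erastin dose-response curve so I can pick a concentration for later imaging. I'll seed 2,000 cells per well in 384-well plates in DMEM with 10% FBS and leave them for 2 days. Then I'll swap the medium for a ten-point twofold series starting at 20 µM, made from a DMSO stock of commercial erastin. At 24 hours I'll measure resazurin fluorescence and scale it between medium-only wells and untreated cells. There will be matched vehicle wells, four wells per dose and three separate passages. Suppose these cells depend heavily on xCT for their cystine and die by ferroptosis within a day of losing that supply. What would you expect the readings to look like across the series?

Your series runs from 20 µM to about 39 nM. Erastin typically inhibits xCT at several hundred nanomolar to a few micromolar, so the range should bracket the response. Glutathione turns over in hours, leaving time for depletion and death within 24 hours, given the dependence you describe.

I first considered whether anything runs out. Assuming 50 µL per well and roughly daily doubling, you will have about 8,000 cells at dosing, totalling perhaps 15 nL. Even hundredfold accumulation in the cells would remove only about 3% of the drug. Fresh DMEM supplies around 10 nmol of cystine per well, against roughly 0.1 nmol of cellular glutathione, so the controls will not starve. That cystine cannot rescue treated cells whose main uptake route is blocked.

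Density is the other consideration. Controls could reach roughly 16,000 cells and approach confluence, which can blunt ferroptosis and speed resazurin consumption. For strongly xCT-dependent cells, I would expect this to shift the midpoint modestly rather than abolish killing. A resazurin incubation of about 1–2 hours, within the linear range, should keep the dye from running out.

I would expect a conventional, fairly steep sigmoid. Vehicle wells and the lowest doses, roughly 0.04–0.16 µM, should read near 100%. The signal should then fall over two or three dilutions, with a midpoint at roughly 0.5–3 µM, and approach the medium-only baseline at 10–20 µM. The exact midpoint has to come from your plates, and wells on the slope will vary most. Your plan is suitable as it stands. For imaging, choose the lowest dose giving near-maximal loss if you want most cells to die, or one near the midpoint for a mixed population, and keep the cell density comparable.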